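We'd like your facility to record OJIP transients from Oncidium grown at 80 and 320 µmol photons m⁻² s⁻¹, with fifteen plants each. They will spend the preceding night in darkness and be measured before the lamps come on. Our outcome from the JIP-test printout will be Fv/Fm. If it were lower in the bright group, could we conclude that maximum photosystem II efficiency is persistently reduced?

Most people would ask about rapidly reversible quenching left over from the lamps, but a night of darkness allows that to relax.

A subtler issue is that the printout imposes one structure on differently grown plants. When an imposed structure is wrong, estimates that rely on it inherit the error. Describing brain activity with too few components, for instance, probably merges distinct signals and invents links between them. The JIP-test treats photosystems as isolated, so a light-induced change in their connectivity could create or reverse differences in fluxes per reaction centre.

That error enters when the initial slope is converted into a trapping rate. Your outcome uses only the starting and maximum fluorescence, and allowing for connectivity leaves it unchanged. We'll run the normal protocol, and you can read a reliably lower Fv/Fm as a sustained reduction in maximum photosystem II efficiency.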